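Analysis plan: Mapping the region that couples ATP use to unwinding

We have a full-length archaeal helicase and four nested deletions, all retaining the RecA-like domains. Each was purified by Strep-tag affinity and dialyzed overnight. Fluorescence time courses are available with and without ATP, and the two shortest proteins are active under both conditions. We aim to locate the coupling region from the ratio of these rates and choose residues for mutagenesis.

Establish that the constructs are equally depleted of nucleotide before comparing any rates. Deletions may change how much survives purification, so a map drawn from the present data could reflect retained fuel instead of coupling.

We will record A260/A280 for all five proteins against dialysis buffer, treating about 0.6 as clean and values toward 1 as suspect. Each will undergo further buffer changes until its ratio stabilizes near 0.6, followed by SDS-PAGE to verify integrity. Persistently high ratios will prompt a nucleic acid test.

Starting and redialyzed stocks will then be assayed at one protein concentration, plus and minus ATP. Only redialyzed rates will enter the map. A deletion that regains its ATP requirement will be scored as coupled, and one inactive in both conditions as possibly damaged. Any that remains active without ATP will need a matched Walker A mutant, product gels and a passive melting test before it guides mutagenesis.

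Support for differential retention is limited and indirect, so we will report both sets of rates.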